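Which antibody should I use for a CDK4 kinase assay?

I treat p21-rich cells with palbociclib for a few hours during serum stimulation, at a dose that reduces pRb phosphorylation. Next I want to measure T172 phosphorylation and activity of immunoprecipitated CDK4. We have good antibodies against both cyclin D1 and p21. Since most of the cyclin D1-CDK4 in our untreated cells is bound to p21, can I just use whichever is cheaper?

Your signal comes from whichever complexes the antibody catches, assayed after washes that should remove palbociclib. Anti-cyclin D1 catches CDK4 with or without p21, while anti-p21 catches only the bound pool. Their overlap before treatment is a poor guide, since the drug appears to leave the active kinase without p21.

So use both. Expect phosphorylation and activity to drop with anti-p21 and hold up with anti-cyclin D1. The first alone would suggest that CDK4 activation had fallen everywhere, and the second alone would suggest that the drug had failed.

Split every lysate, including a cyclin D3 portion if you can. Blot each precipitate for CDK4, cyclin and p21. Calculate activity per CDK4 and, from 2D gels, the most acidic CDK4 spot over all CDK4 spots. Show recovery too, as ratios conceal redistribution.

Let cellular phospho-pRb over total pRb decide whether the dose works. The p21 decrease is only supportive, because CDK2 or CDK7 inhibition also produces it.

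This picture comes from qualitative work in one line. To check yours, remove p21 complexes first and see whether cyclin D1 still brings down active kinase.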